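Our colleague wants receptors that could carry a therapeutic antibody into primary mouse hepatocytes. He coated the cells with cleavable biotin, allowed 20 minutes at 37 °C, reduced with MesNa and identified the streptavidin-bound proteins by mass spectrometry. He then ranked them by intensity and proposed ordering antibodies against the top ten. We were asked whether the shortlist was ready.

It is not ready, because a plentiful protein that stays outside can outrank a scarce, efficient carrier if even a little of its label escapes MesNa.

He needs labeled hepatocytes that are stripped without ever being warmed. Their fluorescent streptavidin signal after fixation and permeabilization, divided by that of unstripped cells, is the residual r. The additional fraction in warmed, stripped cells estimates uptake f. Surface carryover accounts for r(1 − f)/[f + r(1 − f)] of the signal, or roughly half when uptake is as small as the residual.

If that threatens his candidates, he should repeat the experiment, incubating stripped, quenched, intact cells on ice with 25–50 µg/mL free streptavidin for 30 minutes. Thorough washing must precede lysis, or unbound streptavidin will cost him internalized material. He should rerank only after subtracting a matching never-warmed preparation, peptide by peptide.

Experience differs across labs, and evidence for masking is limited. Fragile hepatocytes may also admit the blocker, so he must verify that it removes control staining while leaving internal staining intact.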